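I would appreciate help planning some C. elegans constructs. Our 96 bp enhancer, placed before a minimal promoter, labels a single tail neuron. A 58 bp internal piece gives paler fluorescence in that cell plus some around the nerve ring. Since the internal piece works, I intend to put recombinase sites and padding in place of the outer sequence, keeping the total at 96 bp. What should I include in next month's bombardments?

The customary move is to trim until the cell still glows and then treat everything removed as free space, but trimming never tests what replacement will do. Your 58 bp could be active alone and silent inside the new design, where spacing and junctions differ. Its paler, wider expression already shows that it behaves differently from the parent.

Give priority to three deletions (upstream, downstream and both) and three corresponding 96 bp substitutions using your intended sequences. Include the intact enhancer and a reversed core. Score the tail neuron separately from other neurons.

If a substitution is dark, confirm that in several independent lines with the transformation marker, then try different padding and intermediate native lengths. Should each side silence the reporter independently, a newly created repressor site is less plausible.

Next, look for opposing activities with core halves and block mutations, retesting useful changes in the parent. How often enhancers behave this way is unknown, so adopt your design only after it reproduces the original signal.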